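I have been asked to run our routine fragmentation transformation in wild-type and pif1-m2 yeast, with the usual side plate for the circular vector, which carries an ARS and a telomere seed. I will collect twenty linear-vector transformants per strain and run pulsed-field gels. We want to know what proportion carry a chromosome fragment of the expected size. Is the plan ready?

This resembles experiments in which a reference changes along with the test and distorts the comparison. A seed-bearing circle can give no colonies in pif1-m2 even though it needs no repair, probably because of its telomeric repeats. Dividing by that count inflates repair efficiency or leaves it undefined, which is why efficiency measurements need a seed-free plasmid in both strains.

For the harm to occur, though, the circle's count must enter the answer. My denominator is the number of linear-vector transformants examined. The mutant's side plate may well be empty, but that cannot change a band on my gels.

I will run the plan as written, pick colonies without regard to size, and report the proportion with the expected fragment for each strain, with a confidence interval.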